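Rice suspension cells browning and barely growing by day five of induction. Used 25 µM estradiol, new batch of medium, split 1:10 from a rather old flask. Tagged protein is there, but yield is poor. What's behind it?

My best bet is the old inoculum split too thinly. Rice suspensions dislike low density, and stationary cells diluted 1:10 often stall and brown, which would also explain the yield. Subculture the palest, finest clumps weekly at about 1:3 to 1:5 for two passages, then induce three or four days after a split.

There are three other candidates, in order of likelihood:

- The new medium may be wrong. Check the 2,4-D, sucrose and pH (about 5.8), and remake it if it darkened on autoclaving.
- The protein may be toxic over five days. Harvest at 24, 48 and 72 hours, since yield may peak well before browning.
- The estradiol or its solvent may be adding stress. Try 1, 5 and 10 µM, keeping solvent at or below 0.1%.

To separate these, put recovered cells into small flasks of the new medium and a trusted or remade batch, each with vehicle or estradiol. If all grow, the inoculum was responsible. Browning only in the new batch implicates the medium. Browning only after induction means protein or estradiol, and treating untransformed cells will tell you which.

If the protein is toxic, grow the biomass first and induce for just a day. Should the culture remain brown after two passages, restart it from fresh callus.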